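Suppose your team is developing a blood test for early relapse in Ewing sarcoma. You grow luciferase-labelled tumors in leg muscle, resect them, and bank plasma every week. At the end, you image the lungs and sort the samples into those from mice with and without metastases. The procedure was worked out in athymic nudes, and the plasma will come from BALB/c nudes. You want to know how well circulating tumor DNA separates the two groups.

Your answer depends on those labels being right. Change the host, and metastases can become much smaller without becoming noticeably rarer. In BALB/c nudes, be prepared for almost every lung to stay dark while roughly half contain tumor. A blood test that correctly flagged those mice would be charged with false positives, and banking more plasma would only repeat the error.

So assign the labels by histology. Image and fix every lung, cut evenly spaced levels, and stain with hematoxylin and eosin. Record the presence, number and size of deposits. Resolve doubtful foci with a human tumor marker, and go back through negative blocks, sampling more closely if you find anything.

Plan your numbers on histology too. At 50% incidence, obtaining twenty affected mice takes about forty evaluable animals.

I should add that this comes from one cell line, and other laboratories have had mixed results. Before filling the freezer, try about ten untreated mice in the new strain, and ask what fraction of the histologically positive lungs your camera caught.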